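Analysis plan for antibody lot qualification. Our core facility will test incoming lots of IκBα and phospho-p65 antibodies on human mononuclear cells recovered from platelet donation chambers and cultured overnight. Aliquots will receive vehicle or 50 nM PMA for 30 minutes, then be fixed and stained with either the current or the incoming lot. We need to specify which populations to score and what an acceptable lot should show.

We will score T cells and B cells against their own vehicle controls. Acceptance requires both populations to shift as a whole, with IκBα falling and phospho-p65 rising. PMA reaches IκB kinase through protein kinase C without ionomycin, so allowing for a partial T cell response could let a faulty run pass. A large unshifted subset will trigger checks of reagents, temperature and fixation. Monocytes will not be scored, since no robust response is expected. Evidence for this cell source is thin, so we will first establish shift sizes with the current lot.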